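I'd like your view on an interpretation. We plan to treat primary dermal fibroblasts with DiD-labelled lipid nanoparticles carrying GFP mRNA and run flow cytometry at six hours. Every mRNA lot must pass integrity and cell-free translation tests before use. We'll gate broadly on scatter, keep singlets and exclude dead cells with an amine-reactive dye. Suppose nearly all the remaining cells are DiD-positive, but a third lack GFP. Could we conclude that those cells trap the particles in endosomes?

Faulty mRNA would be most people's first thought, but your lot tests address that. The weaker link is that you would assign a mechanism to silent cells on the strength of one negative viability stain. A treatment can injure cells in a way that one probe detects poorly, possibly because probes pass through damaged membranes differently. Such cells keep their cargo and stop performing. Among your fibroblasts they would inflate the silent third, and toxicity would be written up as a trafficking barrier.

In HeLa cells, lipid nanoparticles can generate a damaged population within hours, with low forward scatter, near-normal uptake and almost no expression. Dilute eFluor 450 detects only about half of it, but propidium iodide (PI) and Annexin V detect essentially all. Your cells and dye may behave differently, so treat this as a suspicion to test.

Back-gate the DiD-positive, GFP-negative cells onto scatter beside an untreated sample. Stain an unfixed, treated aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark, then dilute and acquire without washing. Report cells that are shifted and stained as damaged or dying. For those that sit in the main population and remain unstained, poor escape and delayed expression are both still candidates.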